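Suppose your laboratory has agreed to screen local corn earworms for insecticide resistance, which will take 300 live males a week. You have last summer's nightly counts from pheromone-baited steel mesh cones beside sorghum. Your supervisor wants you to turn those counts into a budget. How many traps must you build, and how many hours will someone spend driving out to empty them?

Before dividing demand by last summer's catch, improve the catch. Males seem to find traps partly by their brightness against foliage, so dull steel underperforms and inflates your budget. Cover both cone and collector with white cheesecloth, leaving the openings clear. Yellow also works well. You might gain less than half again, or several times over, and nobody knows why it varies. Therefore, rotate covered and uncovered traps nightly in several blocks with matching lures. Then divide 300 by the weekly live catch per covered trap, allowing spares because isolated traps may perform differently.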